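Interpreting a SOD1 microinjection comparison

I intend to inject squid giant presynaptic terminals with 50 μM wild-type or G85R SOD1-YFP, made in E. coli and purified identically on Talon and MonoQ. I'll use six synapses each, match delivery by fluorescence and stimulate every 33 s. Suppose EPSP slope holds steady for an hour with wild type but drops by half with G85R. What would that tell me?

From the terminal's point of view, the experiment begins with impalement and the arrival of a small volume of protein solution, which is diluted as it spreads through the cytoplasm. The terminal then fires about 110 times over an hour, with 33 seconds to recover after each spike. That is a light workload, so ordinary vesicle depletion should be slight. Injection injury, limited oxygen or ageing of the preparation could still weaken release, but they would have to halve it in one group alone. Wild-type terminals undergo the same handling and wait, and their steady responses show that the preparation remains functional for the whole hour.

The terminal also receives whatever accompanies the protein. A misfolding-prone mutant can carry more bacterial chaperone through purification than wild type does. However, both proteins pass through the same affinity and ion-exchange steps, and any remaining contaminant is diluted on injection. It would have to be both strongly enriched with the mutant and very potent, which is possible but much less likely than an action of the main protein.

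The protein itself may change during the hour. G85R binds metals poorly and folds less stably than wild type, so equal YFP fluorescence means similar total delivery without guaranteeing the same conformation or oligomeric state. Those differences are consequences of the mutation and plausibly the source of its toxicity, so they do not undermine the comparison.

The result would show that G85R SOD1-YFP acutely impairs transmission from within the presynaptic terminal, at a load at which wild type does not, most likely by reducing transmitter release. Since the squid's own SOD1 remains present, this supports a toxic gain of function. The slope alone would not distinguish changes in the presynaptic spike, calcium entry, vesicle availability or fusion, nor identify which form of the mutant is responsible.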